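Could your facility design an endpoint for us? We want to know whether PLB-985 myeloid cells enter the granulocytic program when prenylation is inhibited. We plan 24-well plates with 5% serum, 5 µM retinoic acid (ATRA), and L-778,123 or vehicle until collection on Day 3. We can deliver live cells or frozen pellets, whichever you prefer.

We start by asking whether a treatment could interfere with the steps between an event and its detection. If it can, a quiet assay may conceal a vigorous response. High peroxide doses do this to luciferase sensors of DNA damage, extinguishing the light, possibly by oxidation, although the molecule being sensed is present.

The corresponding risk for you is surface staining. In HL60, continuous L-778,123 suppresses surface CD11b, probably by impairing its transport, and prevents nuclear lobulation, so differentiating cells appear blocked on both counts. PLB-985 is an HL60 subline, which makes us suspect the same outcome, though it needs checking.

Please send pellets, including untreated and compound-only controls. We will base the call on ITGAM, ITGB2 and JAML mRNAs, and report a block only if induction fails in viable cultures. Send live cells too, both continuously treated and washed free of both agents at 24 hours, with matching vehicle arms. If the HL60 pattern holds, washout should allow surface markers and respiratory burst to emerge, with the nuclei still unsegmented.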